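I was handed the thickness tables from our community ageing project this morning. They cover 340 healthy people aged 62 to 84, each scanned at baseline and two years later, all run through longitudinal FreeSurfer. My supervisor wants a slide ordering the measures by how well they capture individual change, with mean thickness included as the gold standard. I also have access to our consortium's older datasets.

First I need two separate variances for each measure. S comes from adjusted percent-per-year slopes in people with four or more scans over more than four years, since our two-year slopes are mostly noise. E is half the variance of percentage differences between scans days to weeks apart. Our reliability is then S/(S + E/2).

I shouldn't call the mean a gold standard. Averaging shrinks S and E by similar factors, so it will probably land around mid-table or slightly higher. Orderings shift between datasets, so I'll swap source cohorts and show each measure's range of ranks.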